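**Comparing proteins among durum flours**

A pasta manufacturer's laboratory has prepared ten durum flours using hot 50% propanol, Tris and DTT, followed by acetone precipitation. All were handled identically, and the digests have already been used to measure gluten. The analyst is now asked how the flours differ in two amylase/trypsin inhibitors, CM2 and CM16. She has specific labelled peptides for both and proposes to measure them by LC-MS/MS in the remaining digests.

This preparation becomes a concern when the goal is total wheat inhibitor content, or the inhibitors 0.19, 0.53 and WASI. For those, mild ammonium bicarbonate tends to recover more, even when propanol captures nearly all the bulk protein.

Here the only targets are CM2 and CM16, which the two procedures recover similarly. The analyst should use her digests, compare peptide-to-standard ratios per unit of flour, and report the two proteins by name. Recovery findings vary between laboratories, and preparing one flour both ways in replicate provides a simple local check.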